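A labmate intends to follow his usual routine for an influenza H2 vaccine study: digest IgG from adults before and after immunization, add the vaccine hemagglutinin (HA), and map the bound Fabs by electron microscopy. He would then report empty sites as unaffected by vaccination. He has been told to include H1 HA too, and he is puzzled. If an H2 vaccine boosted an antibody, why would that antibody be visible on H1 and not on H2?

The cause is unsettled, but the pattern does occur. After H2 vaccination, human serum Fabs can newly appear at an H1 site while going undetected at the matching H2 site. The record consists of one epitope in one donor.

One candidate explanation is weak binding. Nearly all adults have met H1, and a multivalent vaccine antigen can activate their low-affinity memory B cells through avidity. A monovalent Fab has no such help, so it might fall off H2 during purification. An antibody can indeed adopt nearly the same pose on both subtypes while binding H2 more slowly and leaving it sooner, although a preference for H1 does not always hide it.

The other candidate is that the Fabs are close to the detection limit, where particle sampling or competition determines which map shows them. A second antigen helps under either explanation, so he should revise his routine as follows.

1. Prepare papain-digested IgG from both time points.
2. Combine 500 μg of each digest with 10 μg of H2 and, in another tube, with 10 μg of H1. Incubate for 16–20 hours at room temperature.
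3. Isolate the complexes by size exclusion, put them on grids at about 20 μg/mL, and stain with 2% uranyl formate.
4. Pick 100,000–400,000 particles for each, and classify them in 2D and 3D.
5. Compare the time points within each antigen. His H2 detections remain valid.
6. For a site appearing only on H1 after vaccination, measure the paired sera by quantitative competition on H1. A rise supports boosting, which the image alone cannot prove.
7. If H1 adds nothing at first, try a few more donors before dropping it.

He should make four complexes per donor and change "unaffected by vaccination" to "undetected on H2" in his report.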